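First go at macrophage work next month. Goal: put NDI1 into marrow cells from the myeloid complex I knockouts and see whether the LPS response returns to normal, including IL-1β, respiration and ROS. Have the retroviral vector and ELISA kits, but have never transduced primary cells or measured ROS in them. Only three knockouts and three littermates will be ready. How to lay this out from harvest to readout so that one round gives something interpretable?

I'll split each mouse's marrow between NDI1 and empty vector, giving four groups with three mice each. First, I'll rehearse everything on spare wild-type marrow, since transduction is the likeliest failure.

- On day 0, I'll harvest, freeze half as insurance and culture the rest in 25 ng/ml M-CSF.
- On days 2 and 3, while progenitors are dividing, I'll spin on fresh ecotropic virus with 4 µg/ml polybrene (1,000 g, 90 minutes, 32 °C).
- On day 7, I'll check F4/80, deletion and transduction, sorting if below about 70%, then replate equal numbers.
- On day 8, parallel plates get vehicle or 100 ng/ml LPS.

For IL-1β, I'll prime for four hours, then add 5 mM ATP for 45 minutes, because LPS alone releases little. TNF, pro-IL-1β and LDH will help separate priming, release and death.

For respiration, I'll seed about 50,000 cells per Seahorse well and add rotenone before antimycin, since rotenone resistance demonstrates NDI1 activity. For ROS, I'll use 1 µM MitoSOX for 20 minutes by flow, with viability gating and an antimycin control. Both get read at four and 24 hours.

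I'll analyze paired differences with the mouse as the replicate. NDI1 neither pumps protons nor supports reverse electron transport, so restored respiration without normal ROS or IL-1β would still be informative.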